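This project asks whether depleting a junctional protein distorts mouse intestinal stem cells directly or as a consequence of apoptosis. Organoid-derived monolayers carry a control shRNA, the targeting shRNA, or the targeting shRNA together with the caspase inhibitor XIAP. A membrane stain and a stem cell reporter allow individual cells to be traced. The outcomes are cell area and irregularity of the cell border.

We will add XIAP-only cultures. In fly intestinal stem cells, the related DIAP1 can itself increase area, and larger cells are more convoluted, which can imitate a persisting defect. Whether XIAP behaves similarly is uncertain, so we will check area distributions and plot form factor (4π × area/perimeter²) against area.

Only enlargement exceeding the XIAP-only baseline will count as persistent. If areas differ and predict shape, we will compare similarly sized cells, testing depletion plus XIAP against each single treatment. Independent cultures will be the replicates, and unadjusted results will also be reported.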